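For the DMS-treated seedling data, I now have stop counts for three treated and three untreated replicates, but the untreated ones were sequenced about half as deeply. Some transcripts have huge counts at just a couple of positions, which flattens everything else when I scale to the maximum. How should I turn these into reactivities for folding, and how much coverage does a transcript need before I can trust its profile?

Use 2 to 8% normalisation instead of scaling to the maximum, after correcting for depth and subtracting background. The shallower controls are usable, although they make the subtraction noisier.

First assign each stop to the modified base, one nucleotide 5′ of the last base copied. Treated stops should then be clearly enriched at A and C. Check that replicates agree per transcript, then pool within each condition.

For each transcript, divide the counts by their mean in that condition, which removes the depth difference. Subtract untreated from treated and set negatives to zero. Using only A and C, set aside the top 2% of values and divide everything by the mean of the next 8%. Cap the results, with 7 being a common choice, and mark G, U and primer-covered positions as missing rather than zero.

Look at those spikes before calculating the means. If they also appear untreated, they are probably natural RT stops, modifications or RNA ends, so mask them in both conditions. If they appear in one replicate only, suspect PCR duplicates and collapse by UMI if you can. Reproducible, treated-only peaks at A or C are probably real. If these still dominate, use ln(count + 1) before scaling, as StructureFold2 does, ideally with treated reads downsampled to match because the log is sensitive to depth.

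For coverage, an average of one stop per A or C in the pooled treated data is the customary minimum, but that best suits transcriptome-wide trends. For an individual fold I'd want roughly ten or more, spread along the transcript, with several per base in the control and replicate correlations above about 0.7. Calculate both without the spikes, which inflate them. Where coverage is patchy, interpret only the well-covered regions.

Finally, supply the reactivities as soft constraints in RNAstructure or ViennaRNA. Try 18S rRNA first, where high values should fall mostly on unpaired bases, although proteins will protect some.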